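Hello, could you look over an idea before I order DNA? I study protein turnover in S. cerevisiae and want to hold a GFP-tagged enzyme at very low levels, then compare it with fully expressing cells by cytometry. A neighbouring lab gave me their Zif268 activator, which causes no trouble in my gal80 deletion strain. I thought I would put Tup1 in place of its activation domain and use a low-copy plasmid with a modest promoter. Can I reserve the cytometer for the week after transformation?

Hold the reservation and order a TetR fusion instead. Zif268 joined to Tup1 can slow yeast so severely that you have nothing to pick after a week, and low copy number with modest expression will not reliably save it. Your healthy activator is no reassurance, because the damage probably comes from repressing native genes near chance nine-base matches. TetR needs a much longer site, and its Tup1 fusion leaves colony growth normal.

Order TetR followed by an SV40 nuclear localisation linker and Tup1, under the HAC1 promoter. Express your enzyme from a TEF1 promoter with four tet operators inserted. That same construct without repressor is your fully expressing control.

Transform your actual gal80 strain, because genetic background can affect tolerance, and include empty vector. The evidence here is only qualitative, so let those plates decide. If both give colonies in two or three days, book the instrument. You should see mostly dark cells with a small brighter group, and adding 50 µM tetracycline should bring GFP back across the culture.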